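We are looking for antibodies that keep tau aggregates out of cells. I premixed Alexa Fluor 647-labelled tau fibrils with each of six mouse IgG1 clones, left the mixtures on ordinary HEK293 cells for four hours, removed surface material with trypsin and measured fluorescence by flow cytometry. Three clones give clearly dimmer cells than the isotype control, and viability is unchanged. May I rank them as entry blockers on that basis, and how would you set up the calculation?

Yes, you may. Dim cells are ambiguous in microglia, where antibodies engage Fcγ receptors and accelerate tau degradation, so that low staining can coexist with active uptake. Ordinary HEK293 cells lack those receptors, and that route cannot explain your result.

Gate on live single cells and subtract the median fluorescence of cells given no tau. Calculate percentage inhibition as 100 × (1 − clone signal/isotype signal). Repeat across a dose series in independent experiments, and take the clones giving the dimmest cells as your best entry blockers.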